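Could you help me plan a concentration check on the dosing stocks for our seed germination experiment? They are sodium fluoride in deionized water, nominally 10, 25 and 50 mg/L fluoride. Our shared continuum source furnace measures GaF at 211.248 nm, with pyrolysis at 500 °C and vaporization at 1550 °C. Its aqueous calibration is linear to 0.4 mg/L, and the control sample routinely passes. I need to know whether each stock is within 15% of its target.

A GaF signal can be read against aqueous standards as long as nothing in the sample changes how much GaF forms or adds absorption at the line. Hot vaporization breaks that condition in samples containing calcium or phosphate. Calcium lowers the result, probably by forming CaF, while phosphate raises it through spectral overlap. For those samples I would work near 1300 °C.

Your stocks are sodium fluoride in deionized water, so they contain neither interferent and match the standards. Keep the established 1550 °C program and use ordinary external calibration.

1. Mix each stock and make three independent dilutions in clean plasticware. Dilute the 10, 25 and 50 mg/L stocks 50-fold, 125-fold and 250-fold, respectively, so that each should contain 0.2 mg/L.

2. Condition the platform and dose gallium and modifiers as your existing procedure specifies. Treat blanks, standards and samples identically.

3. Fire reagent blanks until they are steady. Even pure gallium salt can contribute some fluorine, so the blank need not be zero.

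4. Calibrate with 0, 0.1, 0.2, 0.3 and 0.4 mg/L fluoride in the same water, using integrated absorbance. Confirm the line with your control sample.

5. Inject each dilution three times, since individual firings can differ by about a tenth. Run a blank between stocks to catch carryover, and repeat the control at the end.

6. Calculate each stock concentration as dilution factor × (sample absorbance − blank absorbance)/calibration slope. Average the three preparations and estimate the uncertainty.

7. Compare the results with your limits, which are 8.5–11.5, 21.25–28.75 and 42.5–57.5 mg/L. Repeat any measurement whose uncertainty straddles a limit.

If a stock clearly falls outside its range, believe the result, check your weighing and volumes, and prepare it again.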